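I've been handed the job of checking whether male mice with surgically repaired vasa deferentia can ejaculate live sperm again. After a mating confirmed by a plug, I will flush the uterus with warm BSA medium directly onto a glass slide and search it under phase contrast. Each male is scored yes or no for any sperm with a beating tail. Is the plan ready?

Most people would fear a false negative from a failed mating, but the plug confirms ejaculation.

I notice that I'll be judging live cells against a surface that may hold them. Held cells make no headway, which corrupts any measure of distance travelled. Fresh ejaculated mouse sperm mostly do stick to glass by their heads despite BSA, probably because of gland secretions, so measuring their speed would require a nonadhesive surface validated on such samples.

My score, though, contains no distance. A tethered sperm goes on beating, in plain view on the slide that I am searching, and earns the same yes as a free one. Sticking may be common without changing a single answer. I'll go ahead on ordinary glass, examine each flush promptly, and count any beating sperm as a positive.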